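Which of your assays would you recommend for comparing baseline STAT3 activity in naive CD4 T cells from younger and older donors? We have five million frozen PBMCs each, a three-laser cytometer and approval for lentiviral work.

I'd use phospho-flow for STAT3 pY705. A lentiviral reporter is a poor fit here, because resting naive T cells transduce badly, and the activation or cytokines needed to get it in would alter the baseline you want to measure.

Thaw with DNase and rest the cells for a fixed one to two hours at 37°C, adding fixable viability dye near the end. Allow about a million cells each for baseline, a positive control (IL-6 at 50 ng/mL for 15 minutes) and a JAK inhibitor control (1 µM ruxolitinib for an hour). The inhibitor defines your floor, which matters because baseline signal is low. Use leftovers for a fluorescence-minus-one control.

Fix directly in about 2% formaldehyde for 10 minutes at 37°C, permeabilize in ice-cold 90% methanol for 30 minutes, wash well and stain for an hour. CD3, CD4, CD45RA, CD27 and pSTAT3 in Alexa Fluor 647 fit easily on three lasers. Add CD95 if you can, to exclude stem cell memory cells. Pilot the panel on spare PBMCs, since methanol damages some epitopes and any PE or APC added beforehand.

Aim for at least 5,000 naive events per tube, remembering that older donors often have fewer. Compare median fluorescence above each donor's inhibitor control. Run both age groups in every batch with an aliquot of one reference donor, and match the time from blood draw to freezing as closely as possible.

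Freezing and resting erase some of the signaling present in vivo, so this measures the baseline the cells retain. If you want their circulating state and can get new draws, fix fresh whole blood immediately. For transcriptional output, or if the phospho signal is too close to the floor, sort naive cells and measure SOCS3, PIM1 and BCL3 by qPCR, though these aren't exclusive to STAT3. Should you find an age difference, staining total STAT3 will show whether it simply reflects more protein.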